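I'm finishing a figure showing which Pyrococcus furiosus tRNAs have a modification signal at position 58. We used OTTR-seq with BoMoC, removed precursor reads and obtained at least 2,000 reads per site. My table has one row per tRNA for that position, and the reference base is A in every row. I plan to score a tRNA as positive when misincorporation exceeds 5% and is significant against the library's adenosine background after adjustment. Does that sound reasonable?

Go ahead with the single 5% cutoff and your significance test. A uniform cutoff causes trouble when the calls include G or C, whose background often exceeds 5% even without modification. Every site you are scoring is an A, where background is lower and 5% is already the appropriate starting value.

Take the background t as the 75th percentile of rates across all mature tRNA adenosines. For each row, calculate p = BetaCDF(t; k + 1, n − k + 1) from the mismatch count k and coverage n. Score it positive if the Benjamini–Hochberg adjusted value is under 0.05 and the rate is over 5%. Any significant rows with lower rates can be shown as moderate-confidence.

Since the cutoff is empirical, a quick log-scale plot of adenosine rates will let you confirm that it clears most of your background. Keep positives that sit beside a strong position 57 signal unless they match a known artifact pattern, because both positions can be modified. In the legend, describe the signal as consistent with m¹A58, and label negatives as not detected.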